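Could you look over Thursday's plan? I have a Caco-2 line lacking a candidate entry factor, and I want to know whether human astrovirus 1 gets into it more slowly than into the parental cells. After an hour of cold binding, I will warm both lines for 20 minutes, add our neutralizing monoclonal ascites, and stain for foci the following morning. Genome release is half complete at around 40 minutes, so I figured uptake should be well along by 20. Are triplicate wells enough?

Change the timing first, because twenty minutes may leave too few parental foci. Antibody escape can trail genome release even though uptake comes first. As rough guides, expect half-escape near one hour with a monoclonal and two with serum.

Keeping antibody conditions fixed, sample parental cells at 0, 30, 60, 120, 180 and 240 minutes. Time zero should give almost no foci. Divide counts by antibody-free counts and interpolate to 0.5, adding earlier or later points if needed. Compare both lines at that time, each against its own antibody-free wells.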